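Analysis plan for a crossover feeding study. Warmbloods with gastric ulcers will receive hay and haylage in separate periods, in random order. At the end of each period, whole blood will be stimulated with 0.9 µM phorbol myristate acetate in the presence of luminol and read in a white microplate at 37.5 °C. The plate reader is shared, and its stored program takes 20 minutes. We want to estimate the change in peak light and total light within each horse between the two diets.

Blood from equine patients of this kind reaches its maximum at around 50–60 minutes when this assay is run in tubes. It can be similarly late in a plate, although different warming and handling might move the peak. The stored program therefore risks capturing only the rise. Using each horse as its own control would not help, because a diet that merely delayed the response could still appear to reduce it.

Before the first period, we will read plates from three or four horses every 5 minutes for up to 120 minutes, with buffer wells for each animal. We will choose a common duration that includes a clear fall in the slowest curve, provisionally 90 minutes.

After subtracting the buffer wells, we will calculate peak height, time to peak and area over that duration, and then take the difference between diets for each horse. Any plate still rising at the scheduled end will be left running. We will compare peaks and totals only over a period that contains the decline on both diets.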